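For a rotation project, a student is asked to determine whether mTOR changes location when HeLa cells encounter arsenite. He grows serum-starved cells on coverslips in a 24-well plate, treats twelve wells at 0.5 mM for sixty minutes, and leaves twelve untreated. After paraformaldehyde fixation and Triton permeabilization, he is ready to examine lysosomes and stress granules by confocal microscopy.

Use two mTOR antibodies on matched coverslips: Cell Signaling 7C10 alongside LAMP1, and Santa Cruz sc-1549-R alongside TIAR or G3BP1.

**Question 1. Why would a single knockdown-validated antibody be insufficient?**

Answer: After arsenite, 7C10 displays lysosomal mTOR, whereas sc-1549-R displays granule mTOR. Either alone can make the other compartment seem vacant. Knockdown tests only the signal that an antibody produces and says nothing about what it misses.

**Question 2. How should he arrange and measure the stains?**

Answer: An anti-rabbit secondary would recognize both antibodies, so each needs its own treated and untreated wells. He should express intensity within each marker mask relative to adjacent cytoplasm, without converting brightness across antibodies into shares of total mTOR.

**Question 3. What would make the granule result convincing?**

Answer: The signal should fade with mTOR knockdown, which matters because the selectivity is known only qualitatively and cross-reaction has not been ruled out. Raptor, stained in additional wells, should also enter granules. Raptor-positive granules lacking mTOR signal should first cast doubt on the antibody.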